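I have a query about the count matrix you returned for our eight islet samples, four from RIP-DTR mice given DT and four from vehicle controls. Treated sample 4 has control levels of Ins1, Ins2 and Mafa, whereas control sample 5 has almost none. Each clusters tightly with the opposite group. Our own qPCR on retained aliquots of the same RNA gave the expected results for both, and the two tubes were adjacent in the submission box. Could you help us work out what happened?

This looks like a reciprocal swap of samples 4 and 5. Failed ablation could explain a treated sample retaining Ins1, Ins2 and Mafa, but not a control losing them, and your qPCR indicates that both RNAs were correct when you took the aliquots. Adjacent tubes make a handling error likeliest, either at final labeling or when we plated them. The other possibility is that we misassigned the indexes or sample names.

We'll start with the records, tracing both samples from tube label through plate position, index pair and sample sheet to FASTQ file and matrix column. If the error is clerical, we can correct it and reissue the matrix without resequencing. Please send your submission sheet, qPCR results, RNA concentrations and any traces or tube photographs. Ablated islets often yield less RNA, so unless you normalized the tubes, comparing your concentrations with our intake readings may show whether the reversal came before or after receipt.

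If that doesn't settle it, the next step is Ins2 and reference gene qPCR on whatever remains in the submitted tubes. Reversed results would place the swap at tube filling or labeling, while the expected results would place it in our processing. We can also check identity independently of treatment, using Xist and Ddx3y if the mice differ in sex, or expressed variants against tail DNA if the background is mixed. DTR transgene reads would be less useful, because they disappear along with the beta cells.

With that confirmation, you can relabel the two samples, document the correction and rerun the differential expression. If doubt remains, the cleanest solution is new libraries from your retained aliquots, with one unaffected sample from each group to check for batch effects. Please keep those aliquots at minus 80 °C, along with any tissue from the mice.

In the meantime, you can analyze the other six samples, three per group. That also gives you a useful check that your conclusions don't depend on the relabeling.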